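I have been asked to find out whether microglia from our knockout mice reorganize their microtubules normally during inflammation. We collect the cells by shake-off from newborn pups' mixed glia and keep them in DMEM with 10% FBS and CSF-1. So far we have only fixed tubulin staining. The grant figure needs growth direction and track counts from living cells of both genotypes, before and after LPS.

Everything depends on getting a plus-tip reporter in without activating the cells. My instinct is to use mRNA, or a microglia-evolved capsid and a week's wait. But AAV resistance depends on capsid and setting, and these cultures express from ordinary single-stranded AAV-DJ within two days. Waiting a week would just age them.

I'll order AAV-DJ with CBh driving an eGFP-tagged plus-tip peptide, plate on collagen IV-coated glass, and add 5 × 10^4 genomes per cell. For 60,000 cells and a stock of 10^12 genomes/mL, that means 3 µL. I'll film two days later, finishing within four days of plating. Faint, even labeling is what I want for tracking.

Virus alone shouldn't detectably raise inflammatory markers, but I'll compare Nos2, Ptgs2 and Il1b with untreated and LPS-treated cells in both genotypes. After LPS, I'll look for outward growth at one hour and peak track numbers near four.

Success varies between labs, so I'll first try threefold either side of that dose, count green cells, and keep the lowest dose giving trackable comets.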